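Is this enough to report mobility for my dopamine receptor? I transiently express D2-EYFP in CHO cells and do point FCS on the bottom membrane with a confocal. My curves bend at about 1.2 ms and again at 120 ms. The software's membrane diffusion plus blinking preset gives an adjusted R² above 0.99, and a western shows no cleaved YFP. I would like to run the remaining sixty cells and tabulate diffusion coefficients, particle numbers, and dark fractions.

Check the 1.2 ms component first. Your focus extends into the cytoplasm, where intact receptor on internal membranes can diffuse on that timescale, so a clean western does not exclude it. The preset would then inflate your dark fraction and count internal receptors as surface ones.

Try this model:

G = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)·M + f·C] + G∞

The membrane term is M = 1/(1 + τ/τslow), and the internal term is C = 1/[(1 + τ/τfast)·√(1 + τ/(s²τfast))], with amplitude share f. Fix the focal aspect ratio s by calibration. Initialize the photophysical time τT at 5–10 µs and bound it well below τfast. Compare weighted residuals with the preset's, since R² can favor the wrong model.

Most importantly, remeasure a few cells with the pinhole twice as wide. Diffusion times lengthen, while blinking barely changes. If τfast does not move, keep your blinking interpretation. Also focus slightly into the cell, which should raise f if the source is internal.

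The evidence comes from adrenergic receptors, so D2 needs these checks. If it passes, report D = w₀²/(4τD) for each component, using your calibrated lateral radius w₀.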